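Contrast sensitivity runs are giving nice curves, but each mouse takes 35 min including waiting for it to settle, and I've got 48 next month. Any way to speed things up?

Yes, the biggest saving is usually testing fewer spatial frequencies, and about 20 minutes per mouse is a reasonable target. I'd make these changes in order.

1. Keep three or four frequencies spanning the peak and both flanks. For mouse optomotor testing, roughly 0.03, 0.06, 0.1 and 0.2 cycles/degree works, but let your existing curves guide you.
2. Start each staircase at two to three times the expected threshold contrast, jumping higher if the mouse misses. This skips uninformative easy trials.
3. Reanalyze your existing runs with fewer reversals, and stop earlier if the thresholds barely move.
4. Handle the mice and give them five minutes on the platform on two or three earlier days. Bring cages into the room 30 minutes ahead, and keep a spare clean platform for changeovers.
5. Pool both rotation directions into one staircase, unless you expect the eyes to differ.

Before committing, run four to six mice through both versions on separate days in balanced order. If the difference exceeds your usual day-to-day variation, restore the reversals first. Keep waiting for the mouse to be still, since rushed trials produce false misses.

If you need the full curve shape, keep your protocol and run eight mice a day for six days. That's 28 hours of testing versus about 16. Either way, balance groups across days and testing times.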